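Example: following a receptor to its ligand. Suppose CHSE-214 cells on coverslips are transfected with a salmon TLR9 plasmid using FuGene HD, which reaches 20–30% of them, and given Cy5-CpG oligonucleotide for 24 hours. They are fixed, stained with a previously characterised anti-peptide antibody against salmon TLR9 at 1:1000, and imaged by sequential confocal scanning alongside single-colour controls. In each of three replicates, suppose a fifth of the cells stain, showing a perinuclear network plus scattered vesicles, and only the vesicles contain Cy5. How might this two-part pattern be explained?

The antibody is the first reagent I would question, since an anti-peptide antibody can recognise unrelated proteins. To create this pattern, though, an endogenous target would have to be abundant in just a fifth of the cells and undetectable in their neighbours. Your stained fraction fits the transfection efficiency, and the negative cells on each coverslip received the same FuGene, oligonucleotide, fixative and antibodies. Together with the earlier characterisation, that makes substantial cross-reactivity unlikely.

The plasmid and FuGene also do more than supply a receptor. Strong expression can overload folding and export from the endoplasmic reticulum, and residual reagent could bind oligonucleotide and alter its uptake. These effects could shift the proportions in each compartment, but are unlikely to invent the pattern, because TLR9 normally has a large reticulum pool and CpG DNA is endocytosed without assistance.

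Over 24 hours, some Cy5 could also be freed by degradation, and fixation and permeabilisation could wash out some oligonucleotide. Neither readily explains Cy5 concentrating in receptor-positive vesicles, since free cyanine would tend to wash away or label other membranes. Sequential scanning and your single-colour controls already address bleed-through.

You are most likely seeing two stages of TLR9 trafficking. The perinuclear network is receptor made and held in the endoplasmic reticulum, which endocytosed DNA does not normally enter. The vesicles are endosomes or lysosomes where exported receptor meets internalised CpG, explaining why only they contain Cy5. This shows a shared compartment, though it does not by itself demonstrate binding or ligand-induced movement. Co-staining with a reticulum marker such as calreticulin and an endolysosomal marker such as Rab7 or LAMP1 would confirm the assignments, and transfected cells without CpG would show whether the receptor reaches those vesicles unprompted.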